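A hasty reader of stained embryonic brain sections would conclude that few macrophages sit on the cavity walls and that many float free. In life, most are attached. With no tissue around them, they are dislodged while the specimen is prepared.

Dark gaps in fluorescent gelatin invite a similar mistake. They are taken for digestion by tumour cells, but some treated cells tear the coating, probably through increased traction. Either way, an empty patch does not tell you how it was emptied.

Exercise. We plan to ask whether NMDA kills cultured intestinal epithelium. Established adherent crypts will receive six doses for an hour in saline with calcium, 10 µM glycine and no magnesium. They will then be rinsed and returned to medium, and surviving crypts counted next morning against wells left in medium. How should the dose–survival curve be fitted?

Solution. Survival is being inferred from what remains stuck after several liquid changes, and handling can remove things that are perfectly intact. Here a rinsed-away crypt, like a displaced macrophage, goes uncounted. Survival would read low, and NMDA could be blamed.

No fit can repair that. Although the evidence is only qualitative, primary crypts can detach rapidly in calcium-containing, Mg²⁺-free saline that GLUTag cells tolerate. Include 1.2 mM Mg²⁺ in every rinse and exposure. To lessen channel block, first test lower concentrations without NMDA, accepting one only if the same fields retain their crypts through to morning. Then fit survival relative to vehicle wells handled in that saline.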